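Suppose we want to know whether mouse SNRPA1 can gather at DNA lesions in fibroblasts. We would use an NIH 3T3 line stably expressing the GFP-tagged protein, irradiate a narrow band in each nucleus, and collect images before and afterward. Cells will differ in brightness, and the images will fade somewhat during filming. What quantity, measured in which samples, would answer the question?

Begin with what the detector records. After background subtraction, a region's intensity is approximately its concentration of tagged protein multiplied by a detection factor and a fading factor.

Dividing the band's intensity by its value before damage cancels the detection factor and the cell's starting brightness. What remains is the local fold change in concentration multiplied by fading. The total amount of nuclear protein changes little during a short movie, so the same ratio for the whole nucleus estimates fading alone. Dividing again gives

R(t) = [band(t)/band(before)] / [nucleus(t)/nucleus(before)].

Thus R above one means accumulation and R below one means exclusion, once the departure exceeds the noise in undamaged regions.

The most important step is interpreting R near one. The formula measures net redistribution under the conditions supplied. It contains no information about what the protein could do under others. In human U2OS cells, stable SNRPA1-GFP gives little or no stripe, yet it is recruited after transcription or splicing inhibition, or with higher transient expression. The reason might be more free protein or more binding sites. The effect is not established in mouse fibroblasts, but it makes the following the sensible response to a flat trace.

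1. Treat parallel dishes with vehicle, 50 μM DRB or 100 nM spliceostatin A for an hour. Avoid long incubations, which can alter repair proteins and damage signaling.
2. Record starting brightness, irradiate at identical settings, and image immediately. Include cells expressing only GFP.
3. Calculate R(t) for the bands and for undamaged regions.
4. If nothing rises, confirm lesions by γH2AX staining, then try transient expression at approximately two to four times the stable level.

If a band appears only with drugs or transfection, report recruitment of the fusion as dependent on that condition, without extending the claim to the native protein. If damage is confirmed and every condition stays flat, report no detectable recruitment.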